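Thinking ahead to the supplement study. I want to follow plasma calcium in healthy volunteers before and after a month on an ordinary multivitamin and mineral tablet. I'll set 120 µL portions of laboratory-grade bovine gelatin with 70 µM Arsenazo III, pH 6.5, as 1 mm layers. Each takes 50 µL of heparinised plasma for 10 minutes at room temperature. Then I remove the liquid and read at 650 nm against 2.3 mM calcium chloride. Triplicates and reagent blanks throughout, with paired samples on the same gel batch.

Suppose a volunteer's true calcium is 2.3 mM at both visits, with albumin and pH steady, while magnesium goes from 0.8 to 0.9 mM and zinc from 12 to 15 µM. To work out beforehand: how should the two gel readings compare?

The obvious expectation is two matching readings. Calcium is unchanged, and steady albumin and pH mean that the same share of it is available to diffuse into the gel. Using one batch keeps the dye content and background alike.

What could undo that is the dye's response to other metals. Arsenazo III can bind magnesium, zinc and copper, and a reagent blank won't remove contributions that arrive with the plasma. But any steady contribution, such as that from unchanged copper, appears at both visits. Only the increases could separate the pair.

Magnesium rises by 0.1 mM, about 4% of the calcium concentration. At pH 6.5 the dye strongly favours calcium, and magnesium gives little colour at 650 nm, which is why these conditions suit plasma calcium assays. Even allowing magnesium a generous tenth of calcium's response, the rise would be equivalent to roughly 0.01 mM calcium.

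Zinc binds more strongly than magnesium, but there is very little of it. An extra 3 µM in 50 µL is 0.15 nmol, against 115 nmol of calcium in the sample and 8.4 nmol of dye in the gel. If every extra zinc ion reached the dye, it would occupy only about 2% of it, largely replacing calcium that was already giving colour. In practice, most plasma zinc is protein-bound, so only part will enter in ten minutes.

Both effects should be smaller than the scatter between hand-cast gels, which I'd roughly put at a few percent. The first expectation holds: the two readings should agree within replicate error, with no detectable false rise from the extra magnesium or zinc.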